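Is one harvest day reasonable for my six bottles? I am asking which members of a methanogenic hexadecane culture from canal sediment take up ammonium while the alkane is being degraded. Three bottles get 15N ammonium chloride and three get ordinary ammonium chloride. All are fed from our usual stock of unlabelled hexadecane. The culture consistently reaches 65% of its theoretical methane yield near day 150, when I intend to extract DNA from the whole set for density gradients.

Yes, harvest all six around day 150. Separate schedules become necessary when one treatment grows on a uniformly 13C-labelled long-chain alkane, which methanogenic cultures can degrade many weeks later than the ordinary form. Your label is in the ammonium, and every bottle receives the same hexadecane on which your timing was established, so that concern does not apply.

Keep your three same-day replicates per treatment. Record methane before extraction as usual, then compare each organism's distribution across the 15N gradients with its distribution in the controls.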